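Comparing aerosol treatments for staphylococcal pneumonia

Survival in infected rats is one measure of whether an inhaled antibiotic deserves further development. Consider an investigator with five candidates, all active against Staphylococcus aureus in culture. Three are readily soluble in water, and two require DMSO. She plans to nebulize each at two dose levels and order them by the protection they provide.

Keep the three soluble candidates in water. Using DMSO throughout does not guarantee fairness, because it may suppress high-dose protection enough to invert a dose response. Give each vehicle a concurrent infected sham, and define benefit as treated survival minus that sham's survival. Then add bridging groups receiving the soluble candidates in DMSO, giving priority to the high dose. If benefit differs between vehicles at a given dose, rank only within each vehicle. Evidence for this effect is narrow, so each new drug class needs its own check.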